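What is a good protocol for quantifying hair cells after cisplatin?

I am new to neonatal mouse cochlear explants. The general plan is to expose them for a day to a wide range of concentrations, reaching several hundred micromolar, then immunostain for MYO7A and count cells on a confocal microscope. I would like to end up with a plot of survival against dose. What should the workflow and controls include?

The most important choice is to let a cell count as present even without MYO7A. After 24 hours at 500 μM, that marker can be barely visible although almost all hair cells persist, probably because cisplatin shuts down protein synthesis. You could plot near-total death where there was hardly any.

1. Stain all samples for MYO7A and cleaved caspase-3, together with phalloidin and a nuclear dye.
2. Acquire stacks from the stereocilia down through the supporting cell nuclei. Hold settings constant, then take an extra MYO7A scan at high gain to find dim cells.
3. Mark each position as present if phalloidin shows a bundle or cuticular plate above an intact nucleus, missing if it is empty, or dying if the nucleus is fragmented or the cell is caspase-positive. Dimness settles nothing, since it also precedes real death at moderate doses.
4. Check depth in side views. High doses kill supporting cells directly under caspase-negative hair cells.
5. Plot structural counts per 100 μm from equivalent regions, and graph MYO7A intensity on its own.
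6. Compare those counts with MYO7A counts throughout. Controls should match, and a deficit in the MYO7A count after treatment reveals fading.
7. Include roughly 100 μM as a control for real killing. Expect loss to climb until about 250 μM and almost vanish at 500 μM.
8. Keep sister explants for 24 hours after washout. Look for nearly normal staining, healthy nuclei, and unchanged structural counts. This rebound needs no regeneration. Assess any protective compound after washout too, because its benefit may disappear.
9. Verify that MYO7A is stable before normalizing anything to it.

The supporting evidence is thin, covering the neonatal basal turn and just one day of recovery. Mechanism, function, long-term survival, and adult responses remain unsettled, so check other regions and later times yourself. Preservation at high doses offers no clinical promise either, since supporting cells die and patients' plasma levels are only around 0.6–20 μM.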